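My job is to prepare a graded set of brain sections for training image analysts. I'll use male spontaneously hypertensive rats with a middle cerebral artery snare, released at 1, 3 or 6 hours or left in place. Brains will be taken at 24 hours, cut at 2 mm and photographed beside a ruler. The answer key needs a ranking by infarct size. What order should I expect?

It would be easy to rank by duration, but three of my conditions contain an event that the fourth lacks: the insult gets undone. Duration predicts damage only as long as that event is helpful or neutral. If it turns harmful after some delay, a shorter insult can leave the larger lesion.

Here the event is restored blood flow. A key with permanent occlusion at the top could understate the 6-hour lesions, and I'd be marking trainees wrong for tracing them correctly.

Leaving the snare tied doesn't guarantee the largest infarct. In this preparation I expect 3 hours to roughly tie with permanent occlusion, and 1 hour probably to fall below. Six hours may come top, at around 1.5 times the permanent volume. That can't be read off the earlier points, and labs don't all agree, so I'll check it in a pilot.

I'll confirm each reopening visually, then sum the contralateral area minus the surviving ipsilateral area, times slice thickness. I'll list swelling separately, since residual edema may contribute to the excess. The key will follow those measured volumes, even if the 6-hour brains outrank the permanent ones.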